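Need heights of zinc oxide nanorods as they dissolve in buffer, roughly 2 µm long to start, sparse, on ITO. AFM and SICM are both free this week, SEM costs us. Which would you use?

I'd use SICM in hopping mode. It works in your buffer, and it approaches each point from above, so it can follow the same rods with little risk of knocking them over. A scanning AFM tip tends to hit the sides of tall, isolated rods, and they will get more fragile as they dissolve.

That assumes they are upright, with tops wider than the pipette opening. Their near-vertical sides barely block current, so rods that thin or sharpen can read short or vanish while still standing. Check the first scan against your expected 2 µm, and don't count a sudden disappearance as dissolution until you've confirmed it. Use AFM or, if your rig allows, tilt the pipette and its hopping axis to about 30 to 35° above the ITO so it senses the sides. Tilted scans need hops of about 5 µm and rotating into substrate coordinates before you measure. The width at which rods drop out is uncertain, so test this on a partly dissolved spare.

Start with a 50 to 100 nm pipette, 3 to 4 µm hops, a setpoint near 0.5% and a slow approach. Find a few rods, then repeat small scans around each, with pixels no larger than half the rod width. Measure each top against bare ITO in the same frame, which cancels most drift, and log the time for each rod. Aim for ten or more rods across a few samples. You'll need supporting salt, such as 100 to 150 mM KCl, in both bath and pipette.

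Choose AFM if the rods are very thin, are lying flat, or your buffer must stay very dilute. Use a force mapping mode with low force and a lift greater than the rod height, and check that the Z range and tip length allow it. If dissolution outruns either instrument, soak separate pieces for set times, rinse briefly and dry them before AFM.

Watch the buffer itself. Phosphate converts ZnO to zinc phosphate deposits, which can look like growth, so use HEPES unless phosphate is part of the question. Keep the volume large or refresh it, because accumulating zinc slows dissolution. Rods can also thin or hollow out with little change in height, so one SEM session on a fresh and a final sample is worth paying for.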